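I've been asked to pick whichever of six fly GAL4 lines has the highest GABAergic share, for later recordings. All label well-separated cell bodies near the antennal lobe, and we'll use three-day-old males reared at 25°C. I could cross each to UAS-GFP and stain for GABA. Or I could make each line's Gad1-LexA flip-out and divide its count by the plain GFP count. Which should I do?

Miscounting crowded cells would be the usual worry, but these cell bodies lie well apart. What bothers me is that the second method takes the top and bottom of a fraction from differently labelled animals. Nothing then forces the top to be drawn from the bottom. And if the mismatch varies among candidates, even their ranking can change.

A line whose flip-out picked up additional neurons would look especially rich in GABAergic cells. I could choose it on the strength of cells that we would never see in the parent at the rig.

Flip-outs do appear capable of labelling many neurons outside the counted parent pattern. With the cause unknown and little evidence across lines, I can't assume an equal error in all six. Nor would multiplying by GABA purity help, since a cell can be truly GABAergic and still lie outside the parent.

So I'll stain the six GFP crosses under matched conditions. In every brain I'll divide GFP cells containing GABA by all GFP cells, then rank the lines on those values, allowing for their spread.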